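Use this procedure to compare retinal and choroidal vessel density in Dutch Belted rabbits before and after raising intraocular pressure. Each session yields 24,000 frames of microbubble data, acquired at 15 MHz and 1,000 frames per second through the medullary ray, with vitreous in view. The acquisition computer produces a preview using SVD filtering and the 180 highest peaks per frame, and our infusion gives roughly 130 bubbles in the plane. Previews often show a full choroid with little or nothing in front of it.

Never score retinal perfusion from the preview. Its detection cap can wipe out the retina despite exceeding the bubble count. Steps 1 and 2 matter most.

1. Repeat the preview without the cap, holding all other settings fixed. This reveals whether ranking peaks by brightness has excluded dim retinal bubbles.
2. Inspect the retina against the vitreous. Organized vessels above the vitreous background mean that the absence was artificial. Use this image for diagnosis alone, because it now includes false localizations.
3. Return to the raw frames and register them by phase correlation, since eye movement blurs vessels and leaks through clutter filters.
4. Apply SVD in groups of about 800 frames, removing components up to the first inflection of the singular value curve, because these mostly represent tissue.
5. If tissue is still visible, high-pass filter near 50 Hz. Axial speeds below sound speed × cutoff / (2 × transmit frequency), about 2.5 mm/s, are suppressed. Raised pressure can slow flow, so reduce the cutoff as needed for both conditions.
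6. Take the standard deviation of intensity in a representative patch of vitreous and subtract it from all intensities, so that fewer noise peaks become candidates.
7. Handle positive and negative temporal frequencies separately, which untangles bubbles moving in opposite directions.
8. Localize with a Gaussian point spread function, starting at 3 × 3 pixels and comparing sizes, as the best depends on sampling. Any cap must sit above the counts that frames reach, or the bias returns.
9. Link by optimal assignment and drop tracks shorter than 10 consecutive frames, since false detections rarely persist.
10. Measure density only when the vitreous is almost empty, the layers are separate and the counts are naturally plausible. Log a persistently missing retina as not reconstructed until filtering, plane, sensitivity and perfusion have been checked.

The support for this procedure is mainly qualitative, and the cleaning steps have not been validated individually. Omit one at a time on a baseline recording to see what each contributes.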